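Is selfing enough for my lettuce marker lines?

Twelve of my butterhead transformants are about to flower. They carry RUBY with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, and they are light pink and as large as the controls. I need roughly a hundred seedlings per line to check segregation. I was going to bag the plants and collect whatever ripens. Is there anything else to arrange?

Bag them and let them self as planned.

The RUBY lettuce that needs extra help is the uniformly deep red kind produced by the strong lettuce ubiquitin cassette. Those plants can look vigorous and bear yellow pollen yet give only about 0–50 selfed seeds, apparently from male sterility, so they should receive wild-type pollen from their first flower. Yours are pink and carry the weaker cassette that one would choose for reliable seed set. There is no reason to raise pollen donors or spend mornings crossing.

Harvest each plant separately and count filled seed before sowing, since an occasional regenerated plant sets poorly with any construct. Then score your hundred seedlings, counting both red and pink ones as carriers. With k unlinked insertions, the expected pigmented fraction is 1 − (1/4)^k, or about 75 in a hundred for one locus and 94 for two. A single locus may show roughly one red to two pink to one green. Confirm likely homozygotes by checking that their own offspring are all pigmented.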